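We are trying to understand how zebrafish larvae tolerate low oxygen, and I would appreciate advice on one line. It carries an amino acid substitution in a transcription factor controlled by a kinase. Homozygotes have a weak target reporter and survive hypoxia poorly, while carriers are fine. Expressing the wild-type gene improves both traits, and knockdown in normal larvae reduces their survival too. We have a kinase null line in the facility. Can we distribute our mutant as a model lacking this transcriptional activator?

Deplete the factor in the homozygous mutants before you give the line that label. Treat wild type in parallel, include matched reagent controls, confirm depletion, and record reporter output separately from survival. If the reporter rises, the altered protein was holding it down. A signal-operated factor trapped as a repressor could explain everything you describe, including healthy carriers and rescue. Survival would improve only toward that of a null, which also cannot induce its targets.

Then obtain two independent nulls. Compare wild type with both kinds of carrier, both homozygotes and missense/null fish. If missense homozygotes and missense/null fish fare worse than null homozygotes, the protein has a harmful activity. Loss of function fits if the allele is never worse than the null and confirmed depletion fails to revert it.

For the normal role, assay several native targets in nulls and wild type under normoxia and hypoxia. Cross in your kinase null too. Lost induction, plus relief of low basal expression in kinase mutants, supports a switch. Resupplying the factor should undo that relief.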